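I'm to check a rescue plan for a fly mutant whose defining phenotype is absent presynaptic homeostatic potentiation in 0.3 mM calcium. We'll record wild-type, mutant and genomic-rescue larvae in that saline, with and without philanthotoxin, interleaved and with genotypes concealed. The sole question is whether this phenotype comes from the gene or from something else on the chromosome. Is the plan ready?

The usual worry would be biased selection of cells, but concealing the genotypes takes care of that.

I do notice that three genotypes share one buffer, which can magnify the shortcomings of any that prefers another. Carboxylated mannan, a modified yeast polysaccharide, looks worse at binding a lectin in standard buffer than with extra calcium. Likewise, some mutants fail to compensate at 0.3 mM but succeed at 1.5 mM, and ours might.

That would mislead me if I were claiming a physiological requirement or a role in induction. I'm only asking which lesion causes the defect at 0.3 mM, and recovery elsewhere couldn't change the answer. Rescue has to be tested where the mutant fails.

I'll approve the plan unchanged. If toxin raises quantal content in wild-type and rescued larvae but not in mutants, I'll assign the low-calcium phenotype to the gene.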